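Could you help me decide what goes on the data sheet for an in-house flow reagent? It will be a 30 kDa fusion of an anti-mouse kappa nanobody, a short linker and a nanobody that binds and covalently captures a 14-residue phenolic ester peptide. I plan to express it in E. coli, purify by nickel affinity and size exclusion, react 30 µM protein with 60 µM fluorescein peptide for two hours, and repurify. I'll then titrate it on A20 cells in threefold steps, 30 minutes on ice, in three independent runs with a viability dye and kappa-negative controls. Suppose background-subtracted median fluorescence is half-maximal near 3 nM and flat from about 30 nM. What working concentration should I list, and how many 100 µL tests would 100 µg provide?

Your titration would point to 30 nM, about ten times the half-maximal concentration and the start of the plateau. For a 30 kDa protein, that is 0.9 µg/mL, or 90 ng per 100 µL test.

Could the second nanobody obstruct the kappa-binding site, or the reactive ester modify it? The capture nanobody holds the ester next to its own acceptor residue, which strongly favours reaction there. Stray acylation by the remaining 30 µM or so of peptide should be slight over two hours. More decisively, you are titrating the finished, repurified conjugate, so any loss of affinity or active protein is already included in the curve. Half-maximal staining near 3 nM, with clean kappa-negative controls, would mean it binds well as made.

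The straightforward figures therefore hold. List **30 nM (0.9 µg/mL), 30 minutes on ice, titrated on A20 cells**. At that concentration, 100 µg provides **about 1,100 tests of 100 µL**, which you could round to 1,000 to allow for handling losses.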